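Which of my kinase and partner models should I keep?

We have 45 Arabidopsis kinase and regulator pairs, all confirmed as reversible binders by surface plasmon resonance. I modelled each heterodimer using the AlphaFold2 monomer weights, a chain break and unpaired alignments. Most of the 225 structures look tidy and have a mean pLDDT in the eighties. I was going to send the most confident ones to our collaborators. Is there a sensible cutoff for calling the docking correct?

Put your main cutoff on the energy between the chains. Your mean pLDDT mostly tells you that the two proteins folded, which they usually do even when docked wrongly. Switching to pTM helps a lot, and interface pLDDT adds only a little more. The latter rivals energy for spotting excellent models, but is worse at telling roughly right from wrong. Energy probably wins because failed predictions often leave the partners barely in contact.

1. Remove clashes from all 225 structures with Rosetta FastRelax, or they will swamp the energies. Use coordinate constraints to the starting backbone and side chains, with no ramping. Enable input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips.
2. Get the cross-interface binding energy from InterfaceAnalyzer under REF15, and put the most negative at the top. IRAD or ZRANK2 would serve about equally well.
3. Provisionally accept anything at or below about −16 Rosetta units, or −128 with IRAD.
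4. As a second opinion, take the mean pLDDT of residues within 4 Å of the partner, using zero where nothing touches. Look for more than about 84, or pTM over 0.8. Send models that satisfy both energy and confidence first, but hold on to those with good energy and unremarkable confidence.
5. Put similar complexes of known structure through the same pipeline. Experience in other labs is mixed, and these cutoffs can shift with interface size and relaxation settings. Reset them to maximise sensitivity plus specificity, bootstrapping by complex. Also drop models without contacts and see whether energy still outperforms plain interface area.

Tell your collaborators that this advice covers models pooled across known binders. It has not been shown to detect interactions or to pick the best model within a pair. Nor has the advantage been tested for obligate complexes or AlphaFold-Multimer.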